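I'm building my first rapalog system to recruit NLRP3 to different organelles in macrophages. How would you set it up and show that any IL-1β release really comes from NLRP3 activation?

I'd use NLRP3-knockout immortalized macrophages with doxycycline-inducible NLRP3 carrying FKBP and a monomeric fluorophore, expressed near endogenous levels. Confirm that the fusion responds to nigericin and stays quiet with LPS alone, and move the tag if it fails.

Into that one parent line, introduce anchors with FRB T2098L facing the cytosol. Good choices are TOM20 for mitochondria, TGN38 for the trans-Golgi network, LAMP1 for lysosomes and Lyn11 for the plasma membrane. Use AP21967, which largely avoids rapamycin's mTOR inhibition.

Induce overnight, prime with 100 ng/mL LPS for three hours, then add rapalog, starting at 500 nM. Image recruitment over 30 minutes, and measure IL-1β, LDH and ASC specks at one, three and six hours.

The key controls are vehicle, rapalog without an anchor, and recruitment of FKBP lacking NLRP3, which reveals organelle damage. Release should disappear with pyrin-domain-deleted NLRP3, ASC knockout or caspase-1 inhibition, and a blot should show mature p17. Inhibition by 1 to 10 µM MCC950 is supportive, but resistance doesn't exclude NLRP3, because forced clustering may loosen the closed conformation it binds. If it fails, pretreat with 0.5 to 2.5 µM oridonin or 1.5 to 6 µM CY-09, which act differently, and test a Walker A mutant that cannot bind ATP. Release that survives both tests suggests you are simply bringing pyrin domains together.

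Before crediting any organelle, match anchor expression and compare with a cytosolic oligomeric FRB scaffold, since concentration alone might activate NLRP3. If recruitment works but nothing fires, check that nigericin still activates that line, since membrane-tethered NLRP3 usually still needs a trigger, and try a longer linker if it doesn't.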